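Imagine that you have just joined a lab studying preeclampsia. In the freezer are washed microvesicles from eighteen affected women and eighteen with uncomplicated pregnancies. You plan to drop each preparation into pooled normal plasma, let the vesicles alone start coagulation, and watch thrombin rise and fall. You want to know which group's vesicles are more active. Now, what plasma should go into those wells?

You want plasma with its tissue factor pathway inhibitor blocked. Skipping phospholipid and corn trypsin inhibitor won't suffice, because this natural brake leaves weak samples with curves that neither finish nor repeat well. So give the plasma inhibitory antibodies against it, starting at 100 µg/mL, for 15 minutes at 37°C. And collect that plasma in citrate tubes picked for low contact activation, or your blank may rise too. We're less certain about the tubes, so check for yourselves: over 90 minutes, treated blanks should stay flat and your weakest samples should finish.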